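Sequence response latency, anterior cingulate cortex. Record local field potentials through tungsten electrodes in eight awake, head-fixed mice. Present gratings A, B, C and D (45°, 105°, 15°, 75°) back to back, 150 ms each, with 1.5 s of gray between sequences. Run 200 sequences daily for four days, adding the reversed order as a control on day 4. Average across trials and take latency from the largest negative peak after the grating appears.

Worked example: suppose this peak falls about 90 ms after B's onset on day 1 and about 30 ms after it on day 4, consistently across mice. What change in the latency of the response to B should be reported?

No change in the latency of the response to B can be reported from these data. Report that a negative peak moved about 60 ms earlier, from about 240 ms to about 180 ms after sequence onset, and that the grating responsible has not been identified.

It is tempting to say that B's latency fell from 90 to 30 ms, but 30 ms is too short. Visual signals take roughly 30–50 ms just to begin driving mouse primary visual cortex, and the evoked potential there peaks later still. Anterior cingulate cortex lies further downstream. Training cannot remove the delays in the retina and the pathway beyond it, so B is very unlikely to have evoked the day 4 peak.

The difficulty arises because the gratings follow one another without a gap. Any response lasting longer than 150 ms spills into the next grating's window, where the peak-picking rule credits it to the wrong stimulus. The simplest reading is that a late response to A sped up from 240 to 180 ms. Alternatively, the day 1 peak could belong to B, with a different component becoming the largest by day 4, or the later recording could contain activity anticipating B. Consistency across mice cannot separate these explanations, because every mouse received the same timing. The reversed sequence tests order specificity, but it has the same overlap.

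To assign the peak, record in naive and trained mice while presenting A followed by gray, and while varying the delay between the onsets of A and B. A peak that persists without B and stays locked to A's onset is not evoked by B. Only a peak that follows B's onset as it is moved should be used to measure B's latency.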